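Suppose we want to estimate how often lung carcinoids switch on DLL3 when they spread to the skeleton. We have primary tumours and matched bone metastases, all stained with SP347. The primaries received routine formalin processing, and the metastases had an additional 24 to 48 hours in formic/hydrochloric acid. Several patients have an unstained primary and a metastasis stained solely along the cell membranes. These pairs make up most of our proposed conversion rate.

Withdraw those pairs from the calculation and report them separately as indeterminate. Long exposure to strong acid can put membranous staining on DLL3-negative cells, whereas real expression usually appears as cytoplasmic granules. Only the metastases met the acid, so processing alone could imitate conversion. Do not recode the pairs as unchanged, because acid also fades real signal, which makes apparent losses doubtful too. Retest undecalcified metastatic tumour before quoting a rate. This warning rests on limited cell-line work, and passing known negative material through your decalcifier will show whether it applies locally.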